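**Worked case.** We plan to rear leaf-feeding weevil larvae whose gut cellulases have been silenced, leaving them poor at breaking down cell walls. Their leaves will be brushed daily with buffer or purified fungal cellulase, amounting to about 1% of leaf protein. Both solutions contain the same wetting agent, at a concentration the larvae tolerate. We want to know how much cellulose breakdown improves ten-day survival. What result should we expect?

Many would worry first about the wetting agent, but it is tolerated and common to both groups. What differs between them is an entire substance, although the question concerns just one of its properties. Any need that the substance meets in an ordinary way will then be mistaken for a need for that property.

Membrane biochemists meet this when calcium revives a transporter in artificial vesicles and so appears to regulate it. Magnesium works equally well, probably because the membranes simply require doubly charged ions for stability.

Just as calcium is also a divalent ion, cellulase is also a protein. The figure of 1% is misleading, since leaf protein lies behind walls that these larvae can barely open, while the supplement lies on the surface. We should expect better survival if the enzyme works, but the gain may overstate the value of cellulose breakdown.

In pectinase-deficient leaf beetles, tiny amounts of accessible protein, boiled enzyme included, give partial rescue, probably as food. For weevils this remains a suspicion. To settle it, add one group given boiled, demonstrably inactive cellulase and another given serum albumin, matching the active enzyme's mass and delivery. Pilot both, or provisionally size the experiment for survival midway between buffer and active enzyme. If protein itself helps, both should outperform buffer. Take the difference between active and boiled cellulase as the benefit of catalysis.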